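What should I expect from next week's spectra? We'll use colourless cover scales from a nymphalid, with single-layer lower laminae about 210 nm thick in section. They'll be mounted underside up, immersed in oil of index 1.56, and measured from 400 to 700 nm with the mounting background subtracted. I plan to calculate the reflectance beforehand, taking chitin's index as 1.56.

Predicting an optical signal from geometry alone can put its features in the wrong place. For laminae in air, peaks and troughs can appear 40–80 nm redder than calculated, as if the film were 20–25 nm thicker. This is unexplained and not consistent across labs, so people measuring dry scales should check it with paired sections and spectra.

That error needs interference features to displace, however, and those require reflections from the film's two faces. Your oil matches the chitin, so both reflections essentially vanish. An extra 25 nm would make no difference.

Run the standard calculation with 1.56 for both film and surroundings, and apply no offset. With no pigment present, expect nearly transparent scales and a flat reflectance close to zero, with no structural peak.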